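How much does passing one test say about the next? I have been reading about Pseudomonas evolved on milk protein. Colonies that clear milk agar get counted as cooperators, but clearing mainly shows one secreted enzyme, and growth needs a second. Some mutants clear normally while living off their neighbours' supply of the other.

B cells offer something similar. Early phosphorylation of the protein STAT6 suggests a good response to the cytokine IL-13, yet a shortened receptor can trigger that signal while suppressing later responses. Both tests flatter because they cover only part of what success requires.

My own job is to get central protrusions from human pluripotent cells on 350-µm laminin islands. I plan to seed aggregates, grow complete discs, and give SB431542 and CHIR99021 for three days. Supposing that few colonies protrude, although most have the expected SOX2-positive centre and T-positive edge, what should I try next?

I would be tempted to let that stain acquit my starting conditions and simply culture for longer. But a partial test stays positive when an untested requirement fails. The pattern is my cleared agar or early phosphorylation, and the additional requirement is probably a suitable balance of forces. I could waste weeks waiting on colonies that I had wrongly judged to be on course.

The reading can't tell me what to change, and a better assay alone won't make anything protrude. On Matrigel, however, islands that are full at induction mostly form domes, usually with correct markers, whereas subconfluent ones protrude. On laminin I can only suspect this. So I'll induce at roughly 50%, 70% and 90% coverage beside a confluent control, giving 10 µM SB431542 and 3 µM CHIR99021 with daily changes. On day three I'll compare protrusion frequency and height in confocal side views. If crowding is responsible, the unfilled islands should do better.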